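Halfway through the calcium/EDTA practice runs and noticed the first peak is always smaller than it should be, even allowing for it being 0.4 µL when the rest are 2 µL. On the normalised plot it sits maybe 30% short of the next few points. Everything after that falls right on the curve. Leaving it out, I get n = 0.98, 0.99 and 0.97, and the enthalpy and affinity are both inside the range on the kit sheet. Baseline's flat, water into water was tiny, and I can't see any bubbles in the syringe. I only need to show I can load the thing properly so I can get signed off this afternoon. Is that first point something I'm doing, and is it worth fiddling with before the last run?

No, it's nothing you're doing, and I wouldn't change anything. A short first injection is normal. A little titrant diffuses out of the tip during equilibration, and slack in the plunger drive can reduce the first delivery. That's why the method starts with a throwaway 0.4 µL injection, and your 30% shortfall is only about 0.12 µL.

Three n values of 0.97 to 0.99, with enthalpy and affinity in range, show that you're loading it properly. Do the last run the same way, exclude the first point from the fit as usual, and take the four fits and your water run to the sign-off.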